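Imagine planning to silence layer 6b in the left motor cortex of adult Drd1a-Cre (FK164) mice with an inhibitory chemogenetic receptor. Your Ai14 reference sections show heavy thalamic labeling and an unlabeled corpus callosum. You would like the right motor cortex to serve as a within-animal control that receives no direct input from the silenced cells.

**1. Do the sections justify this control?**

No. Heavy labeling in one pathway doesn't demonstrate sensitivity in another. In these mice, viral GFP reveals callosal axons that Ai14 doesn't show.

**2. What should you do first?**

Inject Cre-dependent GFP virus into the left motor cortex of reporter mice and a Cre-negative littermate. Wait three to four weeks, then examine both the callosum and the right motor cortex.

**3. What would change the design?**

Contralateral branches would, provided GFP somata are reporter-positive and the littermate is blank. In that case, use separate control animals.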